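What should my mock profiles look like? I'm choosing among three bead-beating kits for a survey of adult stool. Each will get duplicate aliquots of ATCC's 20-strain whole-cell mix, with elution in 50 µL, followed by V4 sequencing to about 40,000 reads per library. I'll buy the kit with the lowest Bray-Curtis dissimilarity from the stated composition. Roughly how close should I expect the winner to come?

Notice that all your scores are distances from the same label. Such a distance combines what the method gets wrong with any way in which the material fails to behave as described. When the second part is large, every candidate scores badly, and the best score may go to one whose own bias happens to cancel it.

That reasoning can't tell you which organism will be off, so you need a fact about this product. Expect Bacillus at roughly five times its nominal 6%, sometimes above 30% of reads, with the remaining shares pushed down accordingly. The evidence is limited and your lot may differ. The cause is unknown, and the direction is opposite to the usual loss of Gram-positives. Your winner may therefore be far from the label, and could simply be the kit that is worst at recovering Bacillus DNA.

This mix can be badly distorted by kits that perform well elsewhere, so compare them on two whole-cell mocks from different suppliers. Zymo's eight-bacterium mock would do as the second. Extract both in duplicate with every kit, with blanks, and sequence a matching DNA standard. Get each expected share by multiplying cell fraction by 16S copy number and dividing by the sum of those products. At genus level, agreement within 1.5-fold for DNA and threefold for cells is achievable. If all three kits recover Zymo's mock but show the same severe excess in ATCC's, report the ATCC result and leave it out of the ranking.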